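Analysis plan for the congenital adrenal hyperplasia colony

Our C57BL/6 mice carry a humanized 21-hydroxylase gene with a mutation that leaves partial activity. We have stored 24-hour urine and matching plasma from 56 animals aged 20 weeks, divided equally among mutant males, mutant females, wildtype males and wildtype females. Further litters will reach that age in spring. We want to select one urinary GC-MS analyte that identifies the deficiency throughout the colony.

Use tetrahydroprogesterone with three added hydroxyl groups as the analyte for males and females. Their positions are tentatively 6, 11 and 16. Extensive hydroxylation in mice converts accumulated progesterone into this compound, which an assay limited to human-inspired choices such as pregnanediol would never record. Tetrahydrocorticosterone cannot serve the whole colony: it falls in mutant females but is below detection in both male groups.

1. Prepare methyloxime-trimethylsilyl derivatives and scan the full mass range, including peaks that human libraries cannot name.
2. Within each sex, locate a mutant-enriched peak matching a parent mass of 366. Calculation puts the derivative at 683 and its fragments at m/z 652 and 562, subject to confirmation.
3. Distinguish it from isomeric tetrahydrocortisol by retention index and overall fragmentation, then select one observed ion for quantification and another for confirmation.
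4. Fix separate male and female thresholds, and assess agreement with progesterone in the stored plasma.
5. Apply those thresholds unchanged to the genotyped spring litters, since classification accuracy remains unknown.

Pending an authentic standard, describe the assignment as tentative and all values as semiquantitative.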